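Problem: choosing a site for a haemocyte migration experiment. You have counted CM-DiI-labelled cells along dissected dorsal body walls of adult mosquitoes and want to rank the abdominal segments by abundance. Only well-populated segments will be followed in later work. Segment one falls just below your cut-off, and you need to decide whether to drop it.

Most people would dissect more mosquitoes to tighten the estimate, but that repeats the same bias. Cutting damages flight muscle, which acquires CM-DiI and masks first-segment haemocytes. Base the decision on intact animals instead. Label a fresh batch, cold-anaesthetise them and position them dorsal side up, with wings clear and no weight on the thorax. Count promptly through the cuticle within fixed segment borders, then redo the ranking, remembering that deep or pigment-covered cells may escape detection. Dissect and recount those individuals afterwards to estimate how much your original preparation missed.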